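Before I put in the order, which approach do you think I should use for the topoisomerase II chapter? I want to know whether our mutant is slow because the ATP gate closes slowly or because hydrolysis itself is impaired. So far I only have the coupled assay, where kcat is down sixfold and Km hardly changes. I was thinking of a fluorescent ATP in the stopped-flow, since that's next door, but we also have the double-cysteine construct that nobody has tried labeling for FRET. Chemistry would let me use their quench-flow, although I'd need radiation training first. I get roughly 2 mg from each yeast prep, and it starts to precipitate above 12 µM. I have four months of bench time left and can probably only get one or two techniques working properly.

I'd go with FRET in the stopped-flow, provided your cysteines report across the ATP gate. It measures closure directly and needs only 50 to 100 nM enzyme. Fluorescent ATP mainly reports binding, and any slower phase would be hard to assign.

- Give labeling four weeks. Try Cy3 and Cy5 maleimides with about 5 µM protein, removing DTT first. Check that ATPase activity survives, and label protein without the added cysteines to measure background.
- Confirm that AMPPNP changes the FRET signal, then compare wild type and mutant at 1 to 2 mM ATP, with DNA as in your coupled assay. Repeat with AMPPNP, which can close the gate more slowly.
- Closure slow enough to account for the mutant's kcat implicates the gate. Normal closure puts the defect later, in hydrolysis or product release.

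Book the radiation training now, because quench-flow is both your second technique and your fallback. A retained burst points to a limit after the first hydrolysis, while a lost burst with normal closure points to chemistry. Each prep gives only about 6 nmol of dimer, so expect just a few time courses from it.

If labeling fails, pair quench-flow with salt-stable trapping of circular DNA by AMPPNP, which can reveal a gross closure defect using unlabeled protein.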